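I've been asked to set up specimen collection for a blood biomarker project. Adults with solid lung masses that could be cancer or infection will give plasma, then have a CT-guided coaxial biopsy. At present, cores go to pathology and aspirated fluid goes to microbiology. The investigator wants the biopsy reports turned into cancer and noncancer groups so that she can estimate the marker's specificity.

I need part of that aspirate put in formalin for a paraffin cell block, even when the cores look good. Cores can miss about one cancer in ten, and those patients would become controls, making correct marker results look false. A block alone misses more, but it catches different cancers, so adding it may halve the misses.

I'll ask for two or three cores in 10% formalin. If the patient is stable, the radiologist then removes the gun and aspirates through the introducer with a 10 mL syringe before withdrawing. That takes no second needle. Sterile, unfixed portions go for mycobacterial/fungal culture and, where plausible, tuberculosis PCR. The rest becomes the block, so both laboratories must agree on minimum volumes.

Malignancy in either specimen makes someone a case. A positive culture cannot make someone a control, because tumors can be infected. Suspicious negatives need further biopsy, surgery or about two years of follow-up.

The evidence for the gain is thin, so I'll record what fraction of our confirmed cancers only the block found.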